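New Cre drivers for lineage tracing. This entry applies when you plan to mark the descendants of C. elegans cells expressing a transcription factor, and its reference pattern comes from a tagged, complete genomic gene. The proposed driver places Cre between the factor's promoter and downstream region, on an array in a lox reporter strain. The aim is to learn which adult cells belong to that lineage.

A hasty map could exclude cells whose ancestors simply never made Cre. The glb-12 flanks drive somatic gonad expression only alongside native introns, and your factor might share that dependence.

1. Amplify all its introns as short products, since the reference reporter included them.
2. Co-inject them at 2–6 ng/µL with linear driver at 25 ng/µL. For glb-12, separate fragments work without recloning.
3. Inject without fragments too, matching total DNA, to reveal their effect.
4. Score the expected cells in about ten animals per line, three lines per mix, because injection markers cannot confirm expression there. Trace with lines that label those cells.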